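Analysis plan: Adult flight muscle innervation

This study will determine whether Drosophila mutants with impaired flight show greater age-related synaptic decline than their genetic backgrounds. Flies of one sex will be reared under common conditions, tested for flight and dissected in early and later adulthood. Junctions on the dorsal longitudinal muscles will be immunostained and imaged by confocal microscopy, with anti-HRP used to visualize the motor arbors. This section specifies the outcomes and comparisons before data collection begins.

The primary outcomes should be the percentages of boutons retaining Synapsin and dPak. Neurite length will be secondary, because HRP labels membrane irrespective of synaptic integrity, and declining arbors frequently maintain or increase their length.

All samples will be co-stained for the three labels and imaged at a constant fiber, position and depth. Boutons will be defined solely by HRP so that marker-negative ones remain countable. Each outcome will equal 100 × positive boutons / all boutons, with thresholds locked from young controls.

Taking the animal as the unit, we will test the genotype-by-age interaction for each mutant against its own background. Excess marker loss will count as support for defective maintenance, including where arbors grow. Functional impairment will be assessed separately through flight at both ages.

Length tests will be two-sided, as direction depends on background and perturbation. Density (1,000 × boutons / length in µm) will be accompanied by raw counts, since elongation alone reduces it. Because existing evidence rests on single alleles and small groups, a pilot will set sample sizes.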